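Can something top a ranking for the wrong reason? An enzyme may seem to prefer heavily methylated pectin, a plant polysaccharide, when that preparation simply has shorter chains. Shorter pectins are often cut faster, though the link is only correlational.

Likewise, bacteria are ranked for surfactant activity by their halos on oil-misted agar. Halos also widen with the distance a surfactant travels, so a strain with a less active extract can win, probably through better solubility. Both scores have a second way to rise.

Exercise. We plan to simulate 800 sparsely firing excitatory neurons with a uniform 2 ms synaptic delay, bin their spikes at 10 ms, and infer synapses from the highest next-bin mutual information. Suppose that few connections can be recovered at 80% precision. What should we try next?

Solution. The score measures something broader than the property sought, so candidates can excel without having that property. Here the counterpart of short chains or mobility is anticorrelation: a spike that predicts silence is informative too. Such pairs can crowd the top scores even in excitatory simulations, and most are unconnected. They force the threshold above real synapses.

Split the top scores by the sign of the lagged correlation, keep only positive pairs, and recount connections at 80% precision. If negatives are plentiful, recovery can improve severalfold, a larger gain than background removal adds. If you later introduce varied delays, first scan lags in 1 ms bins and take each sign at the cross-correlation peak, checking this untested combination against the known wiring.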